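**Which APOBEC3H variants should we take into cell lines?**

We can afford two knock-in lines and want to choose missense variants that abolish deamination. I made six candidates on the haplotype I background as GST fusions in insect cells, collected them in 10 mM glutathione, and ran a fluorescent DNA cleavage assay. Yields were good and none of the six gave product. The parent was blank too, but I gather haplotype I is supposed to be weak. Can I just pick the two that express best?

Hold off, because with a blank parent you have no evidence that any substitution did anything. That parent construct can lose all measurable activity when it comes off glutathione resin. Its reputation for weakness largely reflects low abundance in human cells.

Capture the parent, all six variants and an E56A negative control again, and use the washed beads as your enzyme right away. Overnight refrigeration costs activity too. Match fusion amounts on a stained gel.

Start with 18 µL of 50% slurry plus 2 µL of 1 µM substrate, agitated at 37°C for two hours. Spin, treat the liquid with uracil DNA glycosylase and then alkali, and resolve it on a denaturing gel. Score product over total product and substrate, correcting for background.

Choose variants that resemble E56A only once the parent gives clear, glycosylase-dependent product. If it is faint, try more beads and a parallel reaction with RNase A.

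The elution effect is poorly characterised, and faster handling may not fix it. Testing equal amounts of bound and eluted parent from one batch will show whether it caught you.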